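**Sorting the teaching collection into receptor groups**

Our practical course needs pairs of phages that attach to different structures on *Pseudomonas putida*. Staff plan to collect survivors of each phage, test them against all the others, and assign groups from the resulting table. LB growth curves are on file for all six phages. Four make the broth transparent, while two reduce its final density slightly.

1. Grow the parent with and without each weak phage in several media, including acetate minimal medium. Scarce receptor can let sensitive cells survive, producing false groups.
2. Choose a medium giving visible clearing and a low infected-to-control curve area, because mutants emerge only when the parent dies.
3. Keep it for precultures, selection, purification and every test with that phage, since switching can mimic resistance.
4. Include the parent in each test to check killing, because evidence for this effect is limited and mixed between laboratories.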